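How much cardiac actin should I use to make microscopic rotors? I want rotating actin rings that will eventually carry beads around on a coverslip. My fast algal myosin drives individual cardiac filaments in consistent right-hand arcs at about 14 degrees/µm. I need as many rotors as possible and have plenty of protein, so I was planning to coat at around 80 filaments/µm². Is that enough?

It is probably about five times too much. Start near 15 filaments/µm², where filaments are just beginning to move collectively. Filling the chamber lines them up in streams, and a ring can close only when they peel away. Extra actin seems to reinforce the streams, so you get fewer rotors and wait longer, even with room left on the glass.

Make sure that adding myosin no longer increases curvature. Then apply around 2.4 µM unlabelled filamentous actin with a known trace of labelled filaments, without ATP. Wash, and divide the labelled count per µm² by the labelled fraction to check your coverage. Add ATP, film dimly for 15–20 minutes, and count stationary, right-turning rings once ten minutes have passed. Your curvature suggests diameters of roughly 115/14, or 8 µm, and upwards. Skip methylcellulose for now.

The best density is only loosely known and may shift with your filaments, so tune it before adding beads. Go lower and check your wash if streaming continues, or higher if filaments merely loop separately.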